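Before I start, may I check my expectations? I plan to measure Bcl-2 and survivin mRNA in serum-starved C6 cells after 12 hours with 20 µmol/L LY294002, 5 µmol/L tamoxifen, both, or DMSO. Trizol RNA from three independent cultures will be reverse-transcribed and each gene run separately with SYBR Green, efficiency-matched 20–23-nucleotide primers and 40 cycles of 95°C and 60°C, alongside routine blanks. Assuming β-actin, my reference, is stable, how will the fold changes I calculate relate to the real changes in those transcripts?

With matched, near-complete amplification efficiencies and stable β-actin, your 2^−ΔΔCt values should track the real changes relative to DMSO. A normalised delay of one cycle would mean about half as much transcript, and two cycles about a quarter.

I do wonder about SYBR Green reporting any double-stranded product, since primer dimers could add signal and make a strong decrease look smaller. But they would have to contribute appreciably by the cycle at which your real product crosses threshold. Dimers mostly emerge late, when template is scarce, and Bcl-2 and survivin should be comfortably measurable in C6 cDNA. Your blanks would reveal them, and a blank coming up ten cycles later represents only about 0.1% of the sample signal. A substantial unintended product is also unlikely with primers that give well-behaved efficiencies, and the usual end-of-run melt curve would generally show it.

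So I would keep your expectation. The calculated fold changes should approximate the true ones in both direction and size, within the scatter of your three cultures.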